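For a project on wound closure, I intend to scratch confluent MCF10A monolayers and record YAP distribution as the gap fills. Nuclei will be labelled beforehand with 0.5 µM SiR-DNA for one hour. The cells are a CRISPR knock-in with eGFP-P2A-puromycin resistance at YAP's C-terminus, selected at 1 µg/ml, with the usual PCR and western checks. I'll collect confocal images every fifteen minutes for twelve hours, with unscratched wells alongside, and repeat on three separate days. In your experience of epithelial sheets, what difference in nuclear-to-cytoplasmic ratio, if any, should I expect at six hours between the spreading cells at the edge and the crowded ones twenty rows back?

I start from what a YAP localisation measurement relies on. It was established largely by staining native protein in flat, contact-inhibited cultures, so it needs working Hippo and mechanical signalling, resolvable cytoplasm and a signal that follows YAP. MCF10A cells supply the first two well, although the crowded cells will need careful segmentation.

The third makes me ask whether eGFP could disturb shuttling. P2A releases the resistance protein, leaving YAP fused to about 27 kDa of eGFP and a short peptide remnant. That covers the free end of YAP's PDZ-binding motif, which can influence nuclear localisation, and PCR and westerns would not reveal the effect. To erase the difference, though, the tag would have to largely override LATS phosphorylation, 14-3-3 retention and TEAD binding. The sites for all of these remain intact, GFP-tagged YAP generally responds to density and mechanics, and endogenous expression avoids swamping its regulators. I could believe in a shifted baseline or somewhat smaller response, but a failure to relocate seems unlikely.

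I also wonder about SiR-DNA, which can stress cells during prolonged exposure and illumination. A one-hour pulse at 0.5 µM is modest, however, and both regions receive it. Some fading of the nuclear label is more plausible than a change large enough to hide the response to spreading.

At six hours, I would therefore expect a clearly higher nuclear-to-cytoplasmic ratio at the edge. As rough estimates, spreading cells might read 1.5 to 2, against 0.7 to 1 twenty rows back, a difference of around twofold. The enrichment should be strongest in the first few rows, with appreciable variation between cells, while the distant cells should resemble the unscratched wells. This assumes that the monolayer is properly crowded and the gap is still open, since the contrast should fade after closure.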